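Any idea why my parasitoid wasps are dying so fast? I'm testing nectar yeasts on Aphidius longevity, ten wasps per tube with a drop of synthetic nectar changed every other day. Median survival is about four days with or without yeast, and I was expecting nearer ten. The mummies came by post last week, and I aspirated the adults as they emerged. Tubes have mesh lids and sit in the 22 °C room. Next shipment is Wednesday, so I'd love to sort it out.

I'd suspect they're running short of food and water. A small drop under a mesh lid can dry to a sticky glaze within hours, and Aphidius without usable sugar last only a few days. Equal survival with and without yeast fits that. Offer nectar through a cotton wick from a small reservoir, replace it daily, and add a separate water wick. Avoid open puddles, which trap wasps.

Dry air is the next candidate, and it makes the first problem worse. A 22 °C room can easily sit at 30 to 40% humidity, whereas you want about 60 to 75%. Put the tubes in a loosely closed box with damp towel and a hygrometer, away from vents, and avoid condensation.

Third, the wasps may be weakened before they start, by shipping, cold storage or waiting for their first meal. Unpack the mummies immediately, give them water and sugar in the emergence container, and collect daily. Aspiration can also injure them, so let them walk up into tubes towards a light. Ten together may add stress, especially with males pestering females, so separate the sexes and house them singly or in small groups.

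Before Wednesday, put a drop in an empty tube, check it at 2, 6 and 24 hours, and measure the humidity beside it. If it's tacky by evening, you have a strong lead. Check the recipe too, since very dilute nectar may not sustain them.

With the new batch, run about 20 wasps each on your old setup, the improved setup, and the improved housing with either 50% honey or water only. If the old setup resembles water only and the new one reaches about ten days, you've solved it. If only honey works, look at the nectar. If even honey fails, ask the supplier about storage, or rear a generation on aphids. With enough wasps, run the yeast treatment in the improved setup alongside, so the shipment also gives you data.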